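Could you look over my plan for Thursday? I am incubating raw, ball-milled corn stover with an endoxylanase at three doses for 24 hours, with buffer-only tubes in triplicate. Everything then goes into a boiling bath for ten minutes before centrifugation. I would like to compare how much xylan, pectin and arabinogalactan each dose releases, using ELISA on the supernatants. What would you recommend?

Replace the boiling bath with 5 minutes on ice. Heating raw stover digests can strip out much of the dissolved arabinogalactan and rhamnogalacturonan-I signal, probably as proteins carrying those glycans precipitate. Your buffer-only tubes would suffer too, so nothing would look wrong.

Next, centrifuge at 4 °C (4,000 × g, 15 minutes), pass the cold liquid through low-binding 0.2 µm filters, and snap-freeze aliquots for storage at −80 °C. Thaw them on ice and coat at one common dilution, because you are comparing release.

Add enzyme-only blanks and three more buffer-only stover tubes to boil. The size of the loss is poorly established, so trust heat only for antibodies whose boiled and chilled controls match within replicate scatter.

Also test whether xylanase, added just before coating, lowers the signal of a clarified control supplemented with soluble xylan. If it does, use separate heated aliquots for the xylan antibodies alone. Finally, confirm hydrolysis by reducing sugars, since your highest dose may make fragments too short to stick to the plate.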